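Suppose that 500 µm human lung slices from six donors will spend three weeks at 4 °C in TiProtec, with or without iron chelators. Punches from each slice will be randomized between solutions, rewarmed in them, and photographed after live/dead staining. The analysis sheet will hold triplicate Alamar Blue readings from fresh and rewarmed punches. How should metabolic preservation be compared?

Uneven tissue composition is the obvious concern, but randomization within slices keeps it from systematically favoring either solution. The photographs suggest another difficulty, since looking alive is easier than working, and judgments by appearance overrate recovery. At three weeks, chelators roughly halve lung slice metabolism, which is why they are best omitted for long storage, and the stain misses even the larger gap at four weeks.

That error requires appearance to substitute for function. Here the sheet already contains metabolic readings, taken after rewarming at the duration of interest, so no substitution occurs.

The ordinary paired analysis is therefore correct. Average each set of triplicates, subtract blanks, and express stored activity as a percentage of that donor's fresh value. Report the mean of the six within-donor differences with its confidence interval, and choose the formulation accordingly.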